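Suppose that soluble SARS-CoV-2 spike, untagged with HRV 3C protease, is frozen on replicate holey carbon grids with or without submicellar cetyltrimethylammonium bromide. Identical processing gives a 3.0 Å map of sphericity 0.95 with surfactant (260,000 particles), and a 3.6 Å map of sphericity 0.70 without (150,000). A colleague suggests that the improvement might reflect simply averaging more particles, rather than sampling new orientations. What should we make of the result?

Identical processing does not cancel a difference in particle number, so I need to estimate what 1.7 times as many particles could buy. Resolution improves slowly with number: the gain in 1/d² is about 2/B times the natural logarithm of the particle ratio. Assuming a typical B factor of roughly 100–150 Å², going from 150,000 to 260,000 particles would take 3.6 Å to about 3.4 Å. Reaching 3.0 Å would need roughly five to thirteen times the original number. The extra particles probably explain some of the gain, but well short of all of it.

Sphericity is more telling, because it describes how evenly resolution is distributed across directions. More particles drawn from the same biased distribution mostly reinforce views that are already well covered. Sparse directions improve a little, so sphericity can rise modestly, but a change from 0.70 to 0.95 is far beyond what I would expect from less than a doubling.

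I also wonder whether the surfactant grids differ in ice thickness or in how much protein is damaged at the air-water interface. Either could affect the overall resolution, so I would not assign every remaining tenth of an ångström to orientation. But a general improvement in particle quality should help all sampled directions, and would not readily remove such strong anisotropy. A cationic surfactant changing how spike sits at the interface explains that naturally.

I would read the result as a real improvement in orientation sampling with the surfactant, giving a much more isotropic and better resolved map, with particle number contributing roughly 0.2 Å. To show the colleague directly, I would refine a random 150,000 of the surfactant particles and compare angular distributions. I would expect about 3.1–3.2 Å, with sphericity still near 0.95.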